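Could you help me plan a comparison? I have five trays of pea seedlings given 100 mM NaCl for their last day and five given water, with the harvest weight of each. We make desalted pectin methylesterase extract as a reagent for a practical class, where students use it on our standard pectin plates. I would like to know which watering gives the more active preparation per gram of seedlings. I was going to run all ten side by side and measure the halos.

Go ahead with that. A shared plate misleads when you are asking whether salt stimulates the enzyme inside the plant, since extraction leaves those ionic conditions behind. That question calls for extraction without NaCl, salted gels and wall pectin measurements. Your product is the desalted extract itself, and your standard plate is exactly where it must work.

Process all trays identically and load equal volumes alongside a boiled blank and a dilution series of one extract. Convert halo areas to relative activity, scale by total extract volume per gram, and compare the groups using trays as replicates.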